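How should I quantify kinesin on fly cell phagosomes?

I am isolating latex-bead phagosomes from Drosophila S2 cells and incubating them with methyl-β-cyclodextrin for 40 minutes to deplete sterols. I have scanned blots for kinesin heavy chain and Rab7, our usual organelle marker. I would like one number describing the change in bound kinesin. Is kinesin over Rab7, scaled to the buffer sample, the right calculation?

It is right only if Rab7 per phagosome survives treatment unchanged. Your number equals the share of kinesin remaining divided by the share of Rab7 remaining.

On late macrophage phagosomes, brief extraction takes away around half the Rab7 and flotillin, whereas dynein stays and spreads out. Its ratio to Rab7 therefore doubles without any gain, and transport declines without any motor leaving. That picture varies among laboratories, and your species, motor and incubation differ, so measure retention yourself.

Make a bead standard curve at 600 nm and load equal bead numbers across several doses. Quantify kinesin and Rab7 separately in the linear range, and confirm sterol depletion with filipin. The number you want is treated kinesin per bead divided by control kinesin per bead.

Cross-check by tracing confocal kinesin staining around at least 20 phagosomes per group, blind, using beads about 2 µm wide. Average intensity should follow the blot, while the standard deviation around each rim indicates patchiness. Any claim about activity needs its own motility assay.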